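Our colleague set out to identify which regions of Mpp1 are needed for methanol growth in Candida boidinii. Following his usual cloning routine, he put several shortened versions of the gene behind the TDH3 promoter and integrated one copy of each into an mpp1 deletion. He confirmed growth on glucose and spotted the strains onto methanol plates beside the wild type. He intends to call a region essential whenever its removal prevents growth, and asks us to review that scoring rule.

Even full-length MPP1 fails to support methanol growth in this yeast from one TDH3-driven copy, because supply stays below the induced native level and target expression suffers. Blank spots therefore cannot identify essential regions.

He should rebuild the truncations and a full-length control as single copies under the native promoter, then verify protein levels before scoring. If TDH3 is unavoidable, he must first titrate full-length copies against induced native expression, following growth and formaldehyde for several days. Additional copies may permit only slow growth, and he should not expect normal responses to methanol concentration.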